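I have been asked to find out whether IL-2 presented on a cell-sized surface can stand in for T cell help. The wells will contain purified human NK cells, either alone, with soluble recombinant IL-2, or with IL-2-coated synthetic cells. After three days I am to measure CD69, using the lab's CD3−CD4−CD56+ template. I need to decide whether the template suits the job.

The mention of T cell help makes me pause. NK cells cultured with activated CD4 T cells stain for CD3 and dimly for CD4 in substantial numbers, and this template would drop them. For that experiment I would label the NK cells with a tracking dye beforehand and gate on it.

Here, though, the partners are synthetic and carry IL-2. No well contains T cells or anything shed by them, so that loss cannot arise. I will use the template as it stands and measure CD69 on live CD3−CD4−CD56+ singlets.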